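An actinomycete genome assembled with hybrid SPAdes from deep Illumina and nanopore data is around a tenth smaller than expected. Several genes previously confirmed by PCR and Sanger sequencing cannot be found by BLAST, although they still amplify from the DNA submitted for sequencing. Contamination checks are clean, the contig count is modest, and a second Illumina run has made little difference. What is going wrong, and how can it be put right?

The likeliest cause is GC bias in the Illumina library, carried through by the assembler. Hybrid SPAdes builds its graph from short reads and uses long reads mainly to connect it, so regions that drop out of the library, even whole gene clusters, can vanish while the assembly looks tidy. Resequencing the same kind of library reproduces the holes. This varies between labs, and some high-GC hybrids are nearly complete.

To check, search the raw nanopore reads with your Sanger sequences, then map the Illumina reads to those genes. Plentiful nanopore hits with little Illumina coverage support it. If both cover them well, SPAdes has discarded or fragmented them, so check any coverage or contig length filters.

Either way, reassemble the nanopore reads with Flye, polish with Medaka and then Polypolish, and confirm that the size and genes are restored. Align the two assemblies at the nucleotide level to see what else each lacks. Inspect the recovered regions for frameshifts, since short reads cannot polish what they do not cover. If errors persist, use PacBio HiFi or R10.4 nanopore reads, as even a PCR-free Illumina library can leave holes.

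If the genes are scarce or absent in both read sets, most of the culture has probably lost a chromosome arm or large plasmid, and PCR is detecting the minority that kept it. Compare a missing gene with a core gene by qPCR, then restreak the earliest stock and sequence a PCR-positive colony with minimal passaging.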